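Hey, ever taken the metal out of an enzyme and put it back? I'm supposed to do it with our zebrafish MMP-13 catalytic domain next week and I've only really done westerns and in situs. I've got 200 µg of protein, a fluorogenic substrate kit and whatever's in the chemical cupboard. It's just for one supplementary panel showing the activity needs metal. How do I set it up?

I'd chelate and add back directly in the assay plate, which is enough for a supplementary panel and takes only a few micrograms. Use 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM CaCl2 and 0.05% Brij-35, avoiding phosphate and DTT. First find an enzyme concentration that gives a linear trace for 30 minutes, starting around 1 to 5 nM with 10 µM substrate.

Start with 1,10-phenanthroline as the chelator, because it spares the calcium that stabilises MMPs. Make a 100 mM stock in DMSO and incubate enzyme at 50 times its assay concentration with 1 mM for 30 minutes at room temperature. Then dilute 50-fold into buffer containing either 1 mM phenanthroline or 0, 5, 10 or 25 µM ZnCl2. Wait 30 minutes, add substrate and read. Dilution alone may restore considerable activity, and excess zinc inhibits.

Run triplicates, including enzyme with matched DMSO, untreated enzyme plus zinc, and substrate alone. Make the zinc stock in slightly acidified water so it stays dissolved.

If you only have EDTA, 20 mM will show inhibition. For rescue, remove it with a spin desalting column before restoring calcium and zinc together, though recovery may be only partial. Try this too if rescue after phenanthroline fails, since a zinc protease can recover from one chelator yet stay inactive after another. That may not apply to MMP-13, so check recovery in a few wells first.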